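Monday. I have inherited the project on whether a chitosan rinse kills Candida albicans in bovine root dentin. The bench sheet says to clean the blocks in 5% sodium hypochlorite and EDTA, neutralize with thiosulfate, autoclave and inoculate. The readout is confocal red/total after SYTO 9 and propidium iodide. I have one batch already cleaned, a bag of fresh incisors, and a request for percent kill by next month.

The cleaning step worries me most. Hypochlorite attacks collagen, and EDTA adds to the erosion. Dentin treated that way can turn red with these stains, probably by holding dye, and the glow tapers inward like a killing front. Since this comes from the substrate, using yeast won't spare me. Thiosulfate only quenches leftover hypochlorite. I could end up crediting chitosan for eroded dentin.

I'll set the cleaned batch aside and cut fresh blocks under saline. I'll pilot the briefest sonically activated 17% EDTA treatment that opens the tubules, then rinse in ultrapure water.

I need untreated blocks, both inoculated and sterile, plus sterile blocks given the full chitosan treatment, all imaged alike at matching locations. I'll count only recognizable cells at high magnification and confirm that sterile blocks score near zero. Any hypochlorite comparator needs its own sterile partners, since its ratio may overstate killing. If cells and background blur together, I'll flag that and use culture.

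The evidence is mostly qualitative, so I'll also stain a few uninoculated blocks from the old batch to see for myself.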